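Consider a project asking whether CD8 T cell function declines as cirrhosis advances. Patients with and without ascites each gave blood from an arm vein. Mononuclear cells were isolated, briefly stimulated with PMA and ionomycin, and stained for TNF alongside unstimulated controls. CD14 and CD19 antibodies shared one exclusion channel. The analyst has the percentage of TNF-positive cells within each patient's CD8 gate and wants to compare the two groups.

Start with how a cell reaches the denominator: it must be CD14-negative. In liver and ascites, genuine CD8 T cells can carry CD14, apparently picked up from myeloid neighbours, and thereby fail that requirement.

Suppose a fraction f of N CD8 T cells carries CD14. Let p be the proportion of those making TNF, and q the proportion among the rest. Responders then number Nfp + N(1 − f)q, giving a true response of fp + (1 − f)q. After exclusion, we observe only q. Subtraction gives the shortfall:

Shortfall = f(p − q).

In liver, f can be substantial and p tends to exceed q, so CD14 needs a separate channel. Estimates of f differ between laboratories, and anyone working with that tissue should measure it locally.

These cells, however, came from an arm vein. Very few circulating CD8 T cells carry CD14. Since p − q cannot exceed one, the shortfall cannot exceed that small f.

Keep the exclusion channel, subtract each patient's unstimulated background, and compare the groups as planned.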